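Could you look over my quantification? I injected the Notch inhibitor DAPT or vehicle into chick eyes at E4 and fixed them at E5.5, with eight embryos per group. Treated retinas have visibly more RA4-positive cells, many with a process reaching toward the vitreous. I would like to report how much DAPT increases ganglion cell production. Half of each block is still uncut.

Your extra cells could belong to any neuronal class. RA4, like neurofilament-M, temporarily labels precursors of them all, and young amacrine and horizontal cells also head toward the vitreous. A general burst of neurogenesis could produce just this picture.

1. Match embryos by Hamburger–Hamilton stage, and cut 10 µm sections at one position 50–600 µm from the optic nerve head.
2. Apply mouse anti-Islet1 (initially 1:50), rabbit anti-Prox1 (1:5,000) and DAPI.
3. Using thin confocal planes, count nuclei with Islet1 but no Prox1 at every retinal depth. Base your claim on this count.
4. Because DAPT can hasten differentiation, remove choline acetyltransferase-positive cells or cross-check with Brn3a, even at E5.5. Early cholinergic amacrine cells also have Islet1 without Prox1.
5. Confirm in both groups that Islet1 does not overlap with AP2α, a marker of many amacrine cells. Cholinergic cells lack AP2α, so you still need step 4.

Present the result as an estimate, since these identities rest on marker colocalization without lineage tracing.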